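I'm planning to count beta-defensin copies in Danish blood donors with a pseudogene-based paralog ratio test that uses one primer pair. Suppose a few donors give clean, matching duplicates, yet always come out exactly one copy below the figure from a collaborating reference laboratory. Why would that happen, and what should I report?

Your test counts only copies that amplify. A variant under a primer can hide one entire copy, and every duplicate misses it again, giving a convincing but low integer. This undercount is established for one pseudogene-based beta-defensin test in Europeans, affecting roughly one call in ten. The idea that pseudogenes are especially prone because they accumulate variants has not been tested, and a mismatch alone won't identify your cause. Label unconfirmed calls "3 detected, 4 not excluded", and get exact counts by multiplex ligation-dependent probe amplification (MLPA), whose multiple probes recover the missing copy.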